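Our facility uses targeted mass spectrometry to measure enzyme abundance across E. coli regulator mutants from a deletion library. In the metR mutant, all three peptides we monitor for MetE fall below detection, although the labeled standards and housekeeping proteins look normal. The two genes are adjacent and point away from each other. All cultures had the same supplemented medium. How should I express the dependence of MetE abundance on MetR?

Hold off on a number until you know the deletion's endpoints. Peptides can vanish because an activator is absent or because their own gene was damaged, and the spectrometer cannot distinguish these causes.

Align the knockout primers' homology arms to the parent genome and inspect the intervening DNA on both strands, using today's annotation. If it spares metE and its control region, report the decrease as a bound set by your detection limit. If it reaches either, make a smaller deletion within metR, verify both junctions by sequencing, and measure the peptides again.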